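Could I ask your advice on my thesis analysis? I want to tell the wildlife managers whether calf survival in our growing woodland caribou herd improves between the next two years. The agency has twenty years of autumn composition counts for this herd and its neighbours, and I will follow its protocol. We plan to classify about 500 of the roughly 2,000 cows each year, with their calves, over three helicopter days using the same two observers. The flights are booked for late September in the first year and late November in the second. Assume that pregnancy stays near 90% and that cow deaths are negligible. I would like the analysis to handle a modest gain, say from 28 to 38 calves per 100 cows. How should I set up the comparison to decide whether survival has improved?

We could simply compare the two calf:cow ratios, so let's see what else could move them. Pregnancy is steady and cow deaths are negligible, which largely removes changes in births and losses from the denominator. Young females entering a growing herd could dilute the ratio, but should do so similarly in adjacent years. Using the same observers limits differences in classification.

Do we have enough animals? Treating cows as independent, the standard error of the difference is the square root of (0.28 × 0.72 + 0.38 × 0.62)/500, or about 0.03, against a gain of 0.10. Caribou come in groups, and if that doubled the variance we would have 0.03 × 1.41, or about 0.042. That is workable, though detection isn't assured.

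But what have those calves survived? In the first year we count them at about four months, and in the second at about six. Calves can keep dying in between while the cows remain. If, purely for illustration, 20% died over those two months, a September ratio of 38 would become 38 × 0.8 = 30.4, and most of our gain over 28 would vanish. Snow, regrouping after the rut and looser cow-calf bonds could also change what we see, in either direction, so we can't even call the comparison safely conservative.

Could the twenty years of counts correct this? Only if they contain enough comparable September and November surveys, and even then we would be assuming that our year's autumn loss was typical. Both dates may satisfy the agency's protocol, but with one survey per year, no model can separate date from year using our data.

So we should move the second survey to late September before settling the analysis. Then we record calves and cows by group, bootstrap whole groups within each year, and report the difference in ratios with its 95% interval. An interval above zero would support improved survival to September. We would probably detect a true ten-calf gain that way, whereas we can be quite sure the booked dates would leave its size uninterpretable.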